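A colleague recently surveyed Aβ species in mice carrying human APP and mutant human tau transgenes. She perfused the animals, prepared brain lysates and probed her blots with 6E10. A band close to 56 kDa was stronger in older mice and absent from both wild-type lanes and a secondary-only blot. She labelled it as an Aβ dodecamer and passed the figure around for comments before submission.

The label is premature, because a band arising from human tau would pass all her checks, including the increase with age. Mice with mutant human tau alone can show a similar 6E10 band, though the evidence is sparse and cross-reaction unproven. She should add lysate from a tau transgenic without human APP, matched for age, region and extraction and containing at least as much tau. A band there cannot be human Aβ. If one appears, hers should remain unassigned while she tests whether tau immunodepletion removes it compared with mock depletion.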